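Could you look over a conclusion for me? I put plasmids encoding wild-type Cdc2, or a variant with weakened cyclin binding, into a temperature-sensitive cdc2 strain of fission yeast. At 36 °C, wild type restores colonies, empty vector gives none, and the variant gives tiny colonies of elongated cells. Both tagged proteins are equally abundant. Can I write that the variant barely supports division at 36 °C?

Not yet. Heat-inactivated Cdc2 may linger and hold cyclin, outcompeting your variant but not wild type, despite equal expression.

Repress or delete the chromosomal copy, confirm by blot that its product is gone, and retest the same plasmids at 36 °C. If the variant catches up with wild type, suspect competition. Any remaining defect is its own.

For proteins that assemble with themselves, retest successful rescues too, since resident subunits can conceal defects. Findings differ between labs, so let the comparison of your two hosts decide.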